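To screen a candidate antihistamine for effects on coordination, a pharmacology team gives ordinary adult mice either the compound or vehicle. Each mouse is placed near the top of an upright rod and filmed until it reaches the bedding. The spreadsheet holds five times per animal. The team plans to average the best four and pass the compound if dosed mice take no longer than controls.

Each recorded time comes from either a climb or a slide. Let controls climb down in time a. Suppose dosed mice climb in a longer time b, but slide on a fraction q of trials, taking a short time s. Their mean is

M = b − q(b − s).

It follows that M < a whenever q > (b − a)/(b − s). Enough sliding makes a harmful compound look harmless, and keeping only the best four trials can increase the share of slides.

One mean cannot reveal both b and q, so measure them separately. Count slides and falls on video to estimate q. Estimate b from controlled descents, reporting exclusions by group and timing the start and turn separately. Test both quantities two-sided, and check the rotarod before passing the compound.

Disease models show why this matters. BACHD mice at 2 to 12 months and young N171-82Q mice can descend faster than controls despite rotarod deficits, while other models are slower. Sliding remains an unproven explanation, and reports differ among laboratories. Pilot the direction for your strain, age, compound and rod, and judge every time together with its errors.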